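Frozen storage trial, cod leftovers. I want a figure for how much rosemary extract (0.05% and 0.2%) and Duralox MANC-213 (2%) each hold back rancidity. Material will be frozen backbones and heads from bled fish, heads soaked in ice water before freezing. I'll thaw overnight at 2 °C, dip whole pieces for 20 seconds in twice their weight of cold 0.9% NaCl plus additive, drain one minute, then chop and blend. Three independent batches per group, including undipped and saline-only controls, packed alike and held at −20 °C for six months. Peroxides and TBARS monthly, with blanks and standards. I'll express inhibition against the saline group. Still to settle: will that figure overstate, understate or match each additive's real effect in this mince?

Your oxidation signal starts with cod membrane lipids and the haemoglobin that attacks them, so I first wondered whether dipping would wash out enough blood to mimic protection. The fish are bled and the heads already soaked, so another 20 seconds should remove only a modest amount. More importantly, your saline group gets the same rinse. The additives would have to change blood removal substantially in those seconds to confound the comparison, which is unlikely. Your undipped group will show what rinsing itself contributes.

Following the additive, most stays in the bath, and blending distributes whatever clings to the pieces. If pickup is roughly a few percent of their weight, the mince concentration will be far below the bath concentration. That is part of the treatment you are testing, so it doesn't bias the result, provided you describe the percentages as dip strengths. Nothing is washed away or separated after blending.

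During storage, lipids become peroxides, which break down into aldehydes, some of which bind protein and escape the TBARS assay. Similar proportional losses in all groups cancel in your ratio. Trouble would arise if you compared groups after the control had peaked, or before it had risen clearly above background. Cod is lean, but its phospholipids are highly unsaturated, and mincing thawed heads and backbones mixes them with residual haem, so a measurable rise over six months is likely. Monthly readings of both markers should reveal the useful interval.

I would expect inhibition against saline to match each additive's real effect in this mince reasonably well, as delivered by this dip. Calculate it from the increase over starting values while the saline group is still rising, and report peroxides and TBARS separately. Use the undipped comparison when you want the combined benefit of rinsing and additive.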